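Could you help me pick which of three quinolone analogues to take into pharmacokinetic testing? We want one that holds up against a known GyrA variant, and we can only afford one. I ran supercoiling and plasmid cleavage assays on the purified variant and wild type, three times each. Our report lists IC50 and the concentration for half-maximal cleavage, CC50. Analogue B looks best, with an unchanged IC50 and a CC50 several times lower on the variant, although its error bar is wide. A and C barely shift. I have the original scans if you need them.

The wide error bar on B's unusually low CC50 is what catches my eye. A nearly flat cleavage curve often produces that combination. CC50 only locates the halfway point of whatever response remains, so B could be breaking very little DNA with the variant. It could do so while inhibiting supercoiling normally. For now, all three compounds retain apparent potency, and the variant's sensitivity to each is undetermined.

Your scans should settle the choice.

First, verify that both enzymes were used at the same concentration on the same amount of plasmid, and that they are similarly active without drug. Extend any titration that has not levelled off.

Second, measure the linear band in each lane as a percentage of input DNA. Plot everything on that common axis, because setting each maximum to 100 would conceal the loss we are looking for.

Third, fit each enzyme and compound pair to cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is concentration, h is the Hill slope, and the parameter A is the net rise in cleavage. Take the baseline from that enzyme's own drug-free lanes.

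Fourth, divide the variant's net rise by the wild type's for each analogue, and use your three runs to put an interval on the ratio. Give this the most weight. Where the rise is tiny, leave CC50 out of the ranking.

Finally, advance a compound that induces substantial cleavage and keeps both its plateau and its potency on the variant. If B's plateau is several times lower, the variant is biochemically resistant to it despite the attractive midpoint. Treat a modest drop as a partial response. The evidence covers few variants and drug classes, and no cutoff is validated.

Before committing the budget, compare the winner in existing matched laboratory strains if you have them. Remember that a compound may still kill through topoisomerase IV, hiding its failure against gyrase.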